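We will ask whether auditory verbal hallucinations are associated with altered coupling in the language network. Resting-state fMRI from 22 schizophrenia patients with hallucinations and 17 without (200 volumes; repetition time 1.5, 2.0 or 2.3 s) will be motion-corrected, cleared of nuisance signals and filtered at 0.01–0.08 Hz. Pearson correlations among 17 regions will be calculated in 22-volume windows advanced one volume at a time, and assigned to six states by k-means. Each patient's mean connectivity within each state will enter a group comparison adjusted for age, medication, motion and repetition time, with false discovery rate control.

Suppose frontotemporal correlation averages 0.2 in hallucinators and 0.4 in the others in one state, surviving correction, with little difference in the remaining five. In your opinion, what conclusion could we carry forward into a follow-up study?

My first thought is whether the window could manufacture this result. Twenty-two volumes span 33 to 51 seconds, less than the slowest retained cycle of 100 seconds, so individual correlations will be noisy and the state boundaries will depend partly on that choice. But both groups get the same procedure, and each patient's value averages over the windows assigned to that state. To create a gap of 0.2, windowing would have to act quite differently in the two groups at these particular connections. I see no reason to expect that, and noise is likelier to blur a difference.

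The mixed repetition times could provide such an asymmetry, since they change window duration, and so could head motion. Both are in the model, however. I would need a strong group imbalance, with a large effect left after adjustment, and nothing here suggests one. I would also expect such an artefact to show up beyond frontotemporal coupling in a single state.

I would therefore carry forward the conclusion that, among patients with schizophrenia, auditory verbal hallucinations are associated with weaker frontotemporal coupling during one recurring connectivity configuration, a difference that whole-scan averaging could dilute. It is an association with being a hallucinator, and does not show causation or that voices occur during that state. I would prespecify the state pattern, connections and direction in the follow-up, use one repetition time, and plan for a gap somewhat below 0.2, since effects selected for significance tend to shrink.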